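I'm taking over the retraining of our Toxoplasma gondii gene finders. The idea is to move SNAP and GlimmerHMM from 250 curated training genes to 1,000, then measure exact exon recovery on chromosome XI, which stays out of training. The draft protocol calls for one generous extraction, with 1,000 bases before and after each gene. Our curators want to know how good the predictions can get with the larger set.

What could waste the curators' effort? That generous extraction could. With only 250 genes, SNAP pays little for long flanks, so a small training set gives hardly any warning. With 1,000 genes, choosing 1,000 bases over 250 costs it up to around ten points in exon sensitivity and in specificity. That is enough to swallow the entire benefit of the expansion, and I might wrongly tell everyone that more curation does nothing for SNAP.

Perhaps the extra DNA warps its picture of intergenic sequence, though that is only a guess. I don't need the mechanism to pick the setting.

GlimmerHMM is a separate decision. Its exon results are about equal at either length, and at 1,000 genes the long flanks are worth roughly five points per nucleotide, so the draft suits it already.

I'll check the exports for bad coordinates and rejected genes, and score exact exons within chromosome XI's curated genes. I'm changing the protocol today to specify 250 bases per side for SNAP and 1,000 for GlimmerHMM.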